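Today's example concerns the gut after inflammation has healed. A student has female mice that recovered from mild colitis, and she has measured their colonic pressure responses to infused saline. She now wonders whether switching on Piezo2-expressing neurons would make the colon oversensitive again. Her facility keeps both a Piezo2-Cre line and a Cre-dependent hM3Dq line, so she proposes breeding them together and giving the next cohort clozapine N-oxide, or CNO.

Confine the receptor to colonic afferents before any animal receives CNO. Her cross puts it throughout the Piezo2 lineage, and in such females, doses that males tolerate are lethal. Could she give less, or inject intrathecally? Neither offers a known usable window, because both still cause dyspnea, perhaps through lung afferents.

So she takes Piezo2-Cre mice lacking the hM3Dq allele and injects retrograde AAV-hSyn-DIO-hM3Dq-mCherry, about 5 µL in 20 µL of saline, at four sites in the distal colon's muscle wall. Two months later she records a baseline, gives 2 mg/kg CNO intraperitoneally, watches breathing, and records again within one to two hours. Afterward, she looks for mCherry in the T13–L2 and L6 ganglia, with none in L4.

Notice that she also needs males. They are her positive control, since correctly labeled females may show no hypersensitivity, and that alone is no reason to raise the dose. She should test the sex-by-treatment interaction. The evidence here is thin, and behavior after colitis needs its own pilot.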